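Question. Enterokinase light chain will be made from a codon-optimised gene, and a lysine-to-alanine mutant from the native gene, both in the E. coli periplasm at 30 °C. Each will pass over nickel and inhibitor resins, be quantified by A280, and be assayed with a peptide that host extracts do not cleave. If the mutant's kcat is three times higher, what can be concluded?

Model answer. Contaminating host proteases are the obvious worry, but they do not cut this substrate. More serious is that a measure of everything recovered stands in for one component. Anything else collected then inflates the estimate, much as weighing a calcium precipitate of seaweed extract overstates alginate because other polysaccharides come down too.

Here A280 counts any impaired enzyme that binds the resin. If the parent preparation holds more, its kcat is understated and a neutral mutation looks beneficial.

Nothing can yet be attributed to the substitution. Codon usage and expression temperature can shift this protein's apparent kcat three- to fivefold despite inhibitor purification, probably through misfolding, and only temperature is matched. Report the constants as apparent and confounded. Then make both proteins from the native gene at 30 °C, titrate active sites where possible, and judge their difference against the variation between independent preparations.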